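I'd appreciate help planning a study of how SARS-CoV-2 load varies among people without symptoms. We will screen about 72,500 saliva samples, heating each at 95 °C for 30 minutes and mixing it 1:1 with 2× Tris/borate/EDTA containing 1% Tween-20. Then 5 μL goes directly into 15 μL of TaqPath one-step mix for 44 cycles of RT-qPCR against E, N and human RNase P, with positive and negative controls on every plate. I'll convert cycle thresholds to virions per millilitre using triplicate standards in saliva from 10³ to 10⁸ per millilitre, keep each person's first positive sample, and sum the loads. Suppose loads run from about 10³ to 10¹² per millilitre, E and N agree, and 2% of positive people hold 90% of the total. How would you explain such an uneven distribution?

The total depends on samples up to four orders of magnitude above the highest standard, so the first question is whether the assay stays linear there. Each reaction receives 2.5 μL of saliva, giving about 2.5 copies at 10³ per mL and 2.5 × 10⁹ at 10¹². Typical primer and probe concentrations supply a few times 10¹² molecules each, while fluorescence crosses threshold at very roughly 10¹¹ amplicons. Even the strongest sample should therefore cross around cycle 6 to 9, before reagents run short.

Such early curves can upset automatic baseline subtraction, and reverse transcription could become less efficient, but saturation would understate the highest loads and make the distribution look more even. A 5% slope error extrapolated over four orders of magnitude changes a load only about 1.6-fold. Erasing the imbalance would require overestimates of orders of magnitude, which is implausible. Rerunning the strongest samples diluted 10,000-fold would refine the exact percentage.

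Biological variation is far larger. Viral load can rise tenfold or more in a day, peaks briefly, and then declines over one to two weeks. A first positive sample can fall anywhere along that course, so two days' difference in timing can mean a hundredfold difference in load. Peak heights also vary with immunity and the extent of oral infection. These factors multiply, giving a broad, roughly log-normal distribution. A standard deviation of about 1.5 log₁₀ units is enough to put 90% of the total in the top 2%.

The unevenness is therefore best read as real, arising from exponential growth and clearance sampled at different stages in people with different peaks. One person at 10¹¹ per mL equals 100,000 people at 10⁶. The top 2% are mostly people caught near a high peak, and their share describes salivary RNA at sampling, which need not equal their share of transmission.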